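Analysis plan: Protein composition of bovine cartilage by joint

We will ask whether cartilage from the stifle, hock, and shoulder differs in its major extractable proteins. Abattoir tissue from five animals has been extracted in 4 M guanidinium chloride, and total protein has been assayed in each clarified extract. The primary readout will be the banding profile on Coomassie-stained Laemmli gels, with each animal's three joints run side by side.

Preparation: Extracts will be loaded directly. Although guanidinium precipitates SDS, usable separation is possible at about 3 M, so routine cleanup would add handling that may be unnecessary. Every extract will receive one-third of its volume in water, giving a common 3 M so that lanes migrate alike. Loads will be matched using the diluted protein concentrations. Four volumes will be boiled with one volume of 5× Laemmli buffer and loaded immediately.

Electrophoresis: Gels will be held at 80 V until two criteria are met: visible precipitate in the wells and entry of dye into the stacking layer. Earlier intervention could wash out protein. We will then stop the current, flush the wells, and replace the gel compartment's buffer to remove solids and salt before completing the run.

Acceptance: Lanes must show consistent widths and distinct bands. Precipitate alone will not be grounds for exclusion. Extracts that repeatedly fail will be ethanol-precipitated.

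Validation: Existing evidence is slight and concerns nuclear proteins. We will therefore assess losses and mobility using a defined protein mixture, with and without guanidinium, in distant lanes. Absolute quantities will not be reported.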